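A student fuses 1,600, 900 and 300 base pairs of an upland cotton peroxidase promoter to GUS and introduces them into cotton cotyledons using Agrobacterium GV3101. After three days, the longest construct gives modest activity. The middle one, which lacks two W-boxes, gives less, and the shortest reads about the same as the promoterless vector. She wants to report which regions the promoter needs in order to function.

**1. What would she get wrong by immediately calling the shortest fragment inactive?**

She could be mistaking poor delivery for inactivity. In cotton cotyledons, GV3101 can forfeit about nine tenths of the attainable signal. She should repeat the whole series in LBA4404, which can be expected to give around tenfold more than GV3101 and fourfold more than EHA105. Support for those figures is limited, but running her longest construct in each strain would check them.

**2. How should she carry out the repeat?**

She should suspend the bacteria at OD600 0.8–1.0 in half-strength MS, pH 5.8, containing 3% sucrose and 165 µM acetosyringone. After degassing briefly, she adds 0.01% Tween 20 and inoculates every seedling alike. These additives were optimized for EHA105 and need confirming with LBA4404.

She first samples the longest and weakest constructs on days three, four and five, choosing the day that best separates the weakest from background in healthy tissue. She then assays at least three independent seedlings per construct, counting pieces of one cotyledon as technical replicates. Her GUS must contain an intron to exclude bacterial expression. Net activity is the fluorescent product 4-MU formed per minute per milligram of protein, minus the value for the promoterless vector in the same strain.

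**3. If removing the W-boxes still lowers activity, do they control normal expression?**

They may only be responding to infection. LBA4404 provokes the most wound-responsive transcription of the three strains. Silwet L-77 at 0.03–0.05% also provokes it, so she should add that only if signal is inadequate. She should measure the wound marker GhWRKY40 against GhUBQ7 by qRT-PCR. Induction is 2^(−ΔΔCt), where ΔΔCt is the marker-minus-reference Ct difference in inoculated seedlings minus that in untreated ones. She should then repeat the W-box comparison using EHA105 with 0.01% Tween 20. If the proportional drop shrinks, infection probably contributed.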